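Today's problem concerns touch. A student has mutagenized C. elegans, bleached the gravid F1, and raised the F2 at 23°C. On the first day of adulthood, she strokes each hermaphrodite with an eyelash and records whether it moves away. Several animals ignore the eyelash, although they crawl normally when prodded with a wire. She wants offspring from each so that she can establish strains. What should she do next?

Before breeding from any selected worm, ask whether it still has sperm. Recovery becomes difficult when selection falls around Day 4 of adulthood, because self-sperm are largely used up. For that kind of screen, you would plan a one-day FUdR pulse at the onset of adulthood and supply young males after selection. Our student is testing first-day adults, which have much of their self-brood ahead of them. She can simply let them self-fertilize, with no drug and no males.

First, she picks each candidate onto its own seeded NGM plate and records which mutagenized pool it came from. Candidates from one pool may be siblings carrying the same mutation, so that record matters.

Second, she lets them lay, and checks over the next two days for eggs and larvae. Mutagenesis leaves some animals sick or sterile, so she should keep every convincing candidate.

Third, when the offspring become young adults, she repeats the touch test alongside wild type of the same age, preferably without knowing which plate is which. A mother homozygous for a fully penetrant recessive mutation should give uniformly insensitive offspring. If a brood is mixed, she singles out affected animals and tests another generation. If the whole brood responds normally, she discards the line.

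Fourth, she freezes each strain that breeds true, so that an accident at the bench cannot erase it.

Finally, she backcrosses to wild type to remove unrelated mutations. She scores the cross progeny to see whether the trait is dominant, recovers insensitive animals in the following generation, and repeats this several times.

Notice what selfing buys her at the recovery step. It keeps a recessive mutation homozygous, so she can confirm the phenotype in the very next generation. Mating at that point would hide it in heterozygous cross progeny.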